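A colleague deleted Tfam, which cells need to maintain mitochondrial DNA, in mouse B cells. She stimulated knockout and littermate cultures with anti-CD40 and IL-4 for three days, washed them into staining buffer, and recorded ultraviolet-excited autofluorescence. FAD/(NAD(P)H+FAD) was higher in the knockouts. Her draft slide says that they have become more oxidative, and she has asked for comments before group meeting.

Review: The slide assumes that poor respiration always makes NADH accumulate. That describes acute inhibition. With a lasting mitochondrial DNA defect, B cells can miss nearly all the NAD(P)H gain of activation, so their ratio exceeds that of controls although they respire less. The evidence is limited and labs disagree, so she should check this in her own cultures.

The repeat needs unstimulated cells of both genotypes, to show whether knockout NAD(P)H ever left its resting level. She should replace the buffer with assay media containing or lacking glucose, allow 45–60 minutes, and hold the temperature steady, since fuel supply can alter the gap. With 355 nm excitation, she should report median NAD(P)H (450/50) and FAD (560/40) beside the ratio for matched live subsets.

The decisive addition is oligomycin, titrated around 10 µM and followed to a plateau. Littermate cells should gain NAD(P)H, then lose that gain with about 5 µM FCCP. If the knockouts hardly move, the slide should say that respiration appears impaired, pending oxygen consumption measurements.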